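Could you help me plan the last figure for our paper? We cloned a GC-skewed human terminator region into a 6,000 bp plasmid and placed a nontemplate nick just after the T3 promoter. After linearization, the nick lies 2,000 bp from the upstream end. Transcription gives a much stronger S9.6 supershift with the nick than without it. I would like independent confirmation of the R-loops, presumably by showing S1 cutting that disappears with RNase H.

Plan the figure to allow for cutting that increases with RNase H. Your displaced strand has a loose end and may fold into hairpins instead of reannealing. Digesting the RNA would then strip the template of its protection against S1.

First, predict folding of the strand beyond the nick and verify that nearly all molecules are nicked. Set S1 low enough to spare most nicked, untranscribed DNA.

Next, run sixteen lanes, covering every combination of nick, transcription, RNase H and S1. Deliver the enzymes together in the double digests, since the gaps may be transient.

S1 alone should mostly remove the slow R-loop smear. The lane with all four factors should gain a crisp 2,000 bp band and diffuse products around 3,800–3,900 bp, which is the 4,000 bp arm less the hybrid. Much DNA will remain uncut, and unnicked samples should break very little.

Finally, show that RNase H abolishes your supershift. The precedent is only one region in vitro, so if hybrids vanish without extra cutting, your flap may just reanneal.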